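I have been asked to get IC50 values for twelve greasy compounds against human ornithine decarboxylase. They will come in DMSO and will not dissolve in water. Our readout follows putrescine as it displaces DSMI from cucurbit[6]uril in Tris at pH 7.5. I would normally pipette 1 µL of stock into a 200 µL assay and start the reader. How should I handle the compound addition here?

That single microlitre makes 0.5% DMSO, about 70 mM, beside a micromolar reporter. DMSO dims this host-dye complex, and at that level I would lose most of my window. Vehicle wells would lose it too, so normalising cannot rescue me. Water stocks are out, which means the reaction and the reading need separate wells.

I will preincubate 1 µL of stock with 99 µL of enzyme at 178 ng/mL for 15 minutes at 37 °C, then start with 100 µL of 200 µM ornithine at the same temperature. At set times I will move 2 µL into 198 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI. That brings DMSO to 0.005%. I will read after more than 10 minutes in the dark, with vehicle controls treated identically.

This costs me a transfer, extra enzyme and substrate, and the continuous trace, but it restores a usable window. Since IC50 values can shift between formats, I will run all twelve compounds and my reference inhibitor this way.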